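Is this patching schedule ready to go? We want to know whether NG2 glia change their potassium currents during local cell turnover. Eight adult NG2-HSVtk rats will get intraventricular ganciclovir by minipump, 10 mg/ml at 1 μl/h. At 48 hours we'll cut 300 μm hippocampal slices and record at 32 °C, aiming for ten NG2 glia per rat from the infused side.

Best answer: Think about what you're asking of these cells. They have to respond to losses, yet remain alive under a drug that kills one kind of responder. Wherever cells replace their dead by dividing, keeping division lethal can turn a small initial loss into a chain of deaths.

It's tempting to expect plenty of targets because less than 1% of NG2 glia divide at any moment in a resting brain. But the first deaths probably send neighbours into the cycle, where your infusion catches them as well. You could spend eight recording days searching, and any cells you did find might be quite unrepresentative.

Your pump delivers 240 μg a day. That can clear roughly 85% of hippocampal NG2 glia within one day and more than 99% within two, so a starting density near 100 per mm² would end below one. Depletion is also stronger on the side you've chosen.

I wouldn't book the rig yet. Reports from different labs are mixed, so run a small histology pilot at 12, 24 and 48 hours, with vehicle controls. Score only cells with both NG2 and Olig2, because pericytes and debris can make an emptied section look populated. Expect large differences between rats at one day. Then schedule recordings for a time when enough cells reliably remain, probably within the first day, or pilot a lower dose with equally early sampling.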